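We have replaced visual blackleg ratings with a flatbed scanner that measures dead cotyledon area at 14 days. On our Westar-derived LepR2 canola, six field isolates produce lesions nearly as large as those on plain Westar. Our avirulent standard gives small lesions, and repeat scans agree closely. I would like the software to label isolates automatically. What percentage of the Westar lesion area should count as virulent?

Check the host before choosing a percentage. LepR2 can be expressed so weakly in a Westar-derived background that avirulent isolates cause nearly full disease. A scanner will measure those lesions accurately and still give you the wrong label. Because the effect depends on the isolate, your standard's small lesions do not clear the other six.

Have the software mark them as undetermined. Inoculate them onto verified, homozygous Topas-LepR2 and plain Topas, together with several known avirulent isolates and a virulent one. Measure about 32 lesions on eight seedlings per combination at days 10 and 14, using separate sets if scanning requires cutting the cotyledons. Repeat any isolate whose Topas lesions fail to exceed a visual rating of about 8 by day 14.

Once the controls separate clearly, derive your area thresholds from them, since visual ranges do not convert directly into percentages. Label an isolate virulent if its lesions on Topas-LepR2 approach those on Topas, and avirulent if they group with the avirulent controls. Leave intermediate cases unresolved.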